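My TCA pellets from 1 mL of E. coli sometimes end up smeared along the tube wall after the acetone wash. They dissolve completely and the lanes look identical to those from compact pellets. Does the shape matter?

No, the shape does not matter. If the pellets dissolve completely and the lanes match, you are recovering the protein and can carry on as you are.

In a fixed-angle rotor, precipitate hits the outer wall and slides toward the bottom. After an acetone wash it often sticks on the way down, depending on how finely it was dispersed and how the tube was positioned.

Just spin with the hinges facing outward so you know where the film is, draw off the acetone from the opposite side, and run your sample buffer over that wall when you resuspend.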